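A spot test is there to tell you which bacteria a phage can grow in. You drop diluted phage on a lawn and look for little holes, called plaques. But a hole takes many rounds of infection moving through agar, and some phages make offspring without ever managing that. Real hosts get crossed off.

Immunologists lose positives too. They ask whether a T cell recognises healthy cells by measuring a cytokine, and see almost nothing, even though the cell is discharging its granules. Making cytokine probably takes a stronger stimulus. You see the pattern: each test has a second hurdle hidden behind the first.

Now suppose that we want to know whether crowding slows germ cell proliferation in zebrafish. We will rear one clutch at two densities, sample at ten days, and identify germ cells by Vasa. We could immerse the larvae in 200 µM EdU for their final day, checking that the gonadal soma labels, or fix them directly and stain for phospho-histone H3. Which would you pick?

Look for the second hurdle. Dividing is our equivalent of making offspring or recognising a target, but EdU must also get into the cell's DNA. If it doesn't, both tanks score nothing and we wrongly dismiss crowding. And at this age, germ cells can multiply unlabelled amid well-labelled soma, so that control won't protect us. We suspect poor incorporation, though it hasn't been proved.

Pick phospho-histone H3, which the cell supplies for itself. You may fear that positives will be too rare. Amplify with tyramide and count every germ cell with nucleus-wide staining, however, and you can get half or more in ten-day wild types. Match stages and use it only comparatively. Labs disagree about the EdU failure, so check it in your own fish, running both stains against germ cell counts from day eight to fourteen.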